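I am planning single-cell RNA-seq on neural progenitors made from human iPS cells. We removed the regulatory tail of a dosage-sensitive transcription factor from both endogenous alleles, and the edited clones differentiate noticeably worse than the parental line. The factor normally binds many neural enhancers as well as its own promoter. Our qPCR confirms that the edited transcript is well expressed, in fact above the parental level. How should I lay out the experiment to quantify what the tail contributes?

The raised transcript, from a factor that binds its own promoter, is the detail to follow up. The tail may help repress the gene, and losing such a domain can leave cells with two to three times the normal protein. Your clones could be differentiating poorly and still be doing better than they would at normal dosage. Support for this comes from one mouse factor, where lost self-repression was not directly shown, so let your own measurements decide.

1. Begin making deletion-over-null (Δ/−) clones now, just as you would start that cross early in mice. In the same background, keep Δ/Δ and +/+, and derive +/− and −/−. Use inducible deletion if complete loss is not tolerated, and keep several independent clones per genotype.

2. Before preparing libraries, run intracellular flow on progenitors of equivalent stage, using an antibody that binds outside the tail. Convert geometric mean fluorescence to R = (mutant − null)/(parental − null). High protein together with your high mRNA would suggest feedback.

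3. Build the primary contrast with parental cells around whichever of Δ/Δ and Δ/− gives R closest to one. This is the decision that most affects your estimate. At roughly twofold overexpression or more in Δ/Δ, expect to use Δ/−. With a smaller rise, a single copy may fall short, so add the contrast between Δ/− and +/−.

4. Score differentiation in both mutants. Compensation is supported if Δ/− has less protein and fares worse while +/− is close to normal. Some readouts may not respond to dosage at all. If R remains above one in Δ/−, the tail may matter more than your estimate shows.

5. Before scaling effects to the knockout, use whole-transcriptome profiles to check that the cells reached comparable stages, and avoid sorting on the factor's targets. Knockouts that stall earlier exaggerate the full-loss effect. Present genes altered only in knockouts separately, since either stage or activity retained by the shortened protein could explain them.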